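A total exaggerates its namesake whenever something else feeds into it, and I'd like you to learn to spot that. In genome work, reads that don't match a mammalian host get called bacterial, though many are host repeats. Selecting reads with a chemical mark that mammals lack gives a truer tally.

Likewise, the weight burnt off polyamine-coated nanotubes gets called polymer, though it probably includes some tube. Analysing the polymer's nitrogen avoids this. Both repairs look for a positive sign of the target.

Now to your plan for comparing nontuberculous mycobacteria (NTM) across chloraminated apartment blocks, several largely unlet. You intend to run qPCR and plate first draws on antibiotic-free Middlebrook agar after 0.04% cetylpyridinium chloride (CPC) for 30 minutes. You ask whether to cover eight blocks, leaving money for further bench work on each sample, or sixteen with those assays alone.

Your colonies are another such total, with CPC survivors standing in for the repeats and the burning tubes. They could make the emptiest blocks look worst, and more blocks would only repeat the error.

Take eight. CPC's selectivity can collapse in microbe-rich water, so a stagnant tap with a spectacular count may give under 10% confirmed NTM, while a cleaner one gives upwards of 75%. However high the qPCR, it says nothing certain about those colonies. Spend the savings on heterotrophic plate counts, your better warning, and on MALDI-TOF identification of at least a random tenth of the colonies. Multiply each sample's count by its own NTM fraction, and send me both numbers.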